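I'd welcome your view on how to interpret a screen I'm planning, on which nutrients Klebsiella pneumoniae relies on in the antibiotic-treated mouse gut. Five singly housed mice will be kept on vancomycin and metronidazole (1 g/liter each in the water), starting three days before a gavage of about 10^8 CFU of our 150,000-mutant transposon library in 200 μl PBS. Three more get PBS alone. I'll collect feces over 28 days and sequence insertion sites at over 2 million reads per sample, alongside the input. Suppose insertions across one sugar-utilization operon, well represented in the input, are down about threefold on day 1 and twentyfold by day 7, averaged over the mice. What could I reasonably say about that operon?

The first thing your library meets is PBS and then stomach acid, which, with gut transit, could remove mutants at random. Your dose supplies roughly 700 cells per mutant, and antibiotic pretreatment makes establishment much easier. Even so, individual insertions may vanish. Chance would have to remove many independent insertions in the same operon, in separately housed mice, and keep doing so over time. That is unlikely, provided the average reflects most mice and the operon falls relative to neutral insertions, which also excludes simple dilution by a few expanding clones.

The drinking water does more than clear space. Vancomycin and metronidazole have little direct activity against Klebsiella, and there is no evident reason for them to single out these mutants. They do remove anaerobes that release and consume sugars, but that is the environment you set out to study. Metronidazole's taste can discourage drinking, and if you added a sweetener it could feed the bacteria directly. As described, you have none.

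The transposon can also do more than remove a function. It can silence downstream genes, and blocking a catabolic pathway midway can accumulate a toxic sugar phosphate, giving a large defect even when the sugar is dispensable. That would typically affect particular enzyme genes while sparing uptake mutants. Depletion across the whole operon, especially if it includes the transporter, favours lost nutrition.

You could reasonably say that the operon contributes to competitive fitness in the antibiotic-treated mouse gut, most likely by allowing use of its sugar. The continued fall from threefold to twentyfold suggests an ongoing disadvantage beyond gavage survival. It does not show that the operon is essential for colonisation, or identify which gene matters. Confirm it by competing a clean deletion against wild type in the same model, with complementation and a growth test on the predicted sugar.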